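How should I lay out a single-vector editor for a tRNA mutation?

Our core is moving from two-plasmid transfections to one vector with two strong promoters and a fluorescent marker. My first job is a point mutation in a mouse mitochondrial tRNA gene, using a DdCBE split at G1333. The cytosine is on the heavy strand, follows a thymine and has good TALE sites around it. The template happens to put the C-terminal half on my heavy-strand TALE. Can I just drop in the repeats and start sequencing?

**Best answer:** Move the C-terminal half to your light-strand TALE, and give the heavy-strand TALE the N-terminal half. For a roughly central cytosine, G1333-C should go with the TALE recognizing the opposite strand. Your template does the reverse and could make a perfectly usable site look poor. The preference probably reflects how the rebuilt deaminase faces the helix, so it still matters with a single vector or a tRNA target.

You have already identified the strand and the preceding thymine. Next, make two TALEs on each side so that the spacers span 14–20 base pairs. Keep your base near the middle, with as few other editable cytosines as possible. In each protein, the mitochondrial targeting signal comes first, followed by the TALE, the deaminase half and the uracil glycosylase inhibitor. With both halves on one plasmid, you may need to express the inhibitor DddIA in your cloning bacteria.

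Keep one construct in the template's orientation as a comparison, and sequence sorted cells a week after transfection. The rule is a strong default, but its evidence base is narrow, and I wouldn't extend it to G1397, zinc fingers or a cytosine at the spacer's edge.

Take the better orientation through all four TALE combinations. Sequence the full mitochondrial genome, and count any off-target site above 5% heteroplasmy against that pair. Also average the cytosine-to-thymine frequency over non-target positions and divide by the same average from untreated cells. With your strong promoters, expect a ratio severalfold above one.

If so, turn expression down. Either link the monomers with T2A in one transcript or insert a hammerhead ribozyme between the stop codon and polyadenylation signal. Each helps substantially, and together they can bring off-target editing to roughly background. Measure your intended edit again, as it may drop too. If you need near homoplasmy, plan on around four rounds.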